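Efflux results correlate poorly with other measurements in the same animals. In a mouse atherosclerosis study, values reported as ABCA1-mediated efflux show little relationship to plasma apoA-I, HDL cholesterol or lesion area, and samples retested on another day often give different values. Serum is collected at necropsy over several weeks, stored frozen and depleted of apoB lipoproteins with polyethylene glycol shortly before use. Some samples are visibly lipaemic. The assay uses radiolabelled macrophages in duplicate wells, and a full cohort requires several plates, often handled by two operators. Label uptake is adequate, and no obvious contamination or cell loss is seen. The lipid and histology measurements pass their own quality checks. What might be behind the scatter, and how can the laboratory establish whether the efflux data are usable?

The likeliest cause is a small signal swamped by well, plate and day variation. ABCA1-mediated efflux is usually calculated as cAMP-stimulated minus unstimulated efflux. With mouse serum on J774 cells, that difference may be only about one percentage point, because most efflux takes other routes. Duplicates with a standard deviation of 0.5 points give it a standard error of half that signal. Poor repeatability is the real warning, since valid efflux values need not track HDL cholesterol or lesions.

- Run variation is best controlled with one operator, at least triplicates, groups balanced across plates, and pooled serum and apoA-I controls on every plate.
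- Lipaemic sera may precipitate incompletely, leaving apoB particles as acceptors. Check for cloudy supernatants or residual apoB, and clear affected samples by diluting before precipitation or by ultracentrifugation.
- Handling can alter pre-beta HDL, the main ABCA1 acceptor. Standardise clotting time, keep serum cold and use single-thaw aliquots stored at −80°C.

The increment may differ in this model, so first compare it with the error between wells, keeping negative values. Plot the existing stimulated, unstimulated and subtracted values against plate, operator, collection date and lipaemia. Then have both operators assay about ten sera, including lipaemic ones, on three days. Comparing a shared PEG supernatant with independent precipitations separates assay error from preparation error.

Set acceptance criteria beforehand, such as a between-run CV below 15% for total efflux and an intraclass correlation above 0.75 for the ABCA1 component. If only total efflux passes, report it as such. If neither does, or treatment groups were run on separate plates, fix the assay and rerun the cohort.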